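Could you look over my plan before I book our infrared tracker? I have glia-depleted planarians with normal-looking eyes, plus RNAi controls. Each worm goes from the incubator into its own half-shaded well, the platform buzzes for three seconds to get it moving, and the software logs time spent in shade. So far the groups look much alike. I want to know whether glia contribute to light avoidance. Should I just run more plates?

Add a prolonged challenge first. Worms without glia may cope when rested and falter only after sustained activity, which your buzz is unlikely to supply. Track a baseline, then give both groups 20 minutes on an orbital shaker at 50 to 100 rpm, 25 to 30 centimeters below an LED lamp, at constant temperature. Track them again straight away. Subtract the controls' change in shade time from the depleted worms' change. A negative answer points to a deficit that rest concealed. These settings are untested in your format, so check that spare controls still seek shade afterward.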